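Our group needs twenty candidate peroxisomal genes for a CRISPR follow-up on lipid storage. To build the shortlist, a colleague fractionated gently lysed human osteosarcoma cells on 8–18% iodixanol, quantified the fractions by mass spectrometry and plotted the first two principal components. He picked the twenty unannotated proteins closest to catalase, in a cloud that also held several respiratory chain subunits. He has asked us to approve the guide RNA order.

Hold the order, because the shortlist may contain many mitochondrial proteins. This gradient sorts by density and can place the organelles close together.

First inspect later components, where they may separate. Using full profiles normalised to sum to one, calculate the mean Euclidean distance between the marker sets divided by the mean distance within each. If both ratios clearly exceed one, reclassify using those profiles.

Otherwise, switch to differential centrifugation, which can split this pair more clearly, probably because pelleting rate rises with diameter squared. Clear a gentle, detergent-free isotonic sucrose lysate at 200 × g, take nine pellets at forces rising to about 120,000 × g, and quantify them alongside the supernatant.

Check candidates against ER and endosomal markers, since either can resemble peroxisomes. ER/plasma membrane and lysosome/mitochondrion also resolve weakly. Merge unresolved classes, check cross-validated F1 scores, and order guides only for confident assignments.

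Blot a pilot before committing. Findings differ between laboratories, and denser iodixanol after pelleting does separate these organelles in mouse liver.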